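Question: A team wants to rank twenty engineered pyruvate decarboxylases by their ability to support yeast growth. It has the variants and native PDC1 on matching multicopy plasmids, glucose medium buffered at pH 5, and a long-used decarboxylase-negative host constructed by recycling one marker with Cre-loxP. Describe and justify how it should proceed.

Model answer: All the measurements would depend on one old stock, and any unrecorded mutations in a stock get attributed to the genes under study. Mice bought for slow retinal degeneration, for example, can carry a second mutation that makes the first look far more severe.

Here a hidden defect could limit growth whichever enzyme is supplied, so that weak variants would appear to equal PDC1.

The team should first test whether native rescue approaches true wild-type growth, comparing the parent, empty-vector host and PDC1 host in the assay medium. If rescue is far below wild type, around a third for example, it should delete PDC5, PDC6 and lastly PDC1 from a healthy parent using Cas9. It should then repeat the controls and rank all twenty in the validated host.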